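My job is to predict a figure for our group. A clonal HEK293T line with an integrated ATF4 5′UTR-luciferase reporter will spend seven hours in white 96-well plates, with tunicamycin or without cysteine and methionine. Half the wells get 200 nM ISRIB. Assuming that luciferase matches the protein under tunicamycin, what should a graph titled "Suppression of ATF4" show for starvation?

Uneven transfection is the usual worry, but an integrated reporter in a clonal line disposes of that.

What bothers me is that agreement in one setting is being asked to vouch for another. Two measurements can coincide under a strong stimulus and diverge under one that barely moves the indirect measurement, or that acts through steps it doesn't sense.

Starvation gives this reporter only a small rise, and scarce amino acids may restrict luciferase synthesis too. The explanation is unsettled, but the mismatch flatters the drug. Our graph would suggest that ISRIB handles both stresses equally well.

So I predict baseline luciferase with ISRIB under both stresses, but only a partial fall in endogenous ATF4 under starvation, to somewhere between the fed and starved levels. I can't put a number on it, since the evidence is narrow and sampling time could contribute.

I'll ask for matching cultures to blot at seven hours, including fed cells with and without ISRIB. After checking the reporter's fold induction, I'll calculate (S − I)/(S − U) for each readout from the stressed, inhibited and unstressed signals. Both values go in the figure, and only the blot's gets called suppression of ATF4 protein.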